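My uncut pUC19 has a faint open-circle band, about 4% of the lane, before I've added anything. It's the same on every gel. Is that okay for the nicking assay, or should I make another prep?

That's fine, so keep using this prep. A few percent open circle is normal from purification and handling, and about 96% supercoiled leaves plenty of room to see nicking. Supercoiled DNA also binds less ethidium bromide, so if that's your stain, the true nicked fraction is probably a little lower.

Run a no-agent control on every gel, with the same buffer, solvent, temperature and incubation time as your samples, and subtract its open-circle fraction. If that control climbs above roughly 10 to 15% during incubation, suspect trace metals or nuclease in the buffer and make it fresh. Store the plasmid in small aliquots at −20 °C to limit freezing and thawing, and remember that EDTA carried over from TE can suppress metal-dependent nicking.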